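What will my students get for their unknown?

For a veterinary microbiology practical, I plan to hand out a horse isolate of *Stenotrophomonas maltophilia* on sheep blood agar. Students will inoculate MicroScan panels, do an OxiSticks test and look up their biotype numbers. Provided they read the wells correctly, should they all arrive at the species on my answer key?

They may not. Some isolates of this species turn OxiSticks positive despite being negative on a Bactident retest. Since oxidase helps form the biotype number, a student with perfect wells can land on another non-fermenter.

Try your isolate before class. If it reads positive, look up its number with each oxidase value. Should the names differ, test a fresh plate with OxiSticks and Bactident together. Use the negative code if both stay negative, and otherwise verify the species by another method. Have students enter what they see, and mark their work on that.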